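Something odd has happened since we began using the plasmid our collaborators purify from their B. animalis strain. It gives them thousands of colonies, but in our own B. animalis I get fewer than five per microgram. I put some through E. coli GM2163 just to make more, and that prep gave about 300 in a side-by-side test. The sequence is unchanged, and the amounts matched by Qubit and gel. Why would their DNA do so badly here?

Most likely their strain methylates the plasmid in a pattern that yours attacks with a methylation-dependent (Type IV) restriction enzyme. These systems vary within a species. Growth in GM2163, which lacks Dam and Dcm, removes those marks without changing the sequence. An inhibitor in their prep is less likely, since it works for them.

1. Use GM2163 DNA from now on, as 300 colonies is plenty for introducing a plasmid. Keep a verified frozen stock, because dam mutants accumulate mutations.

2. To rule out an inhibitor, transform both preps separately and mixed. If the mixture also fails, repurify theirs. If it works, methylation is the likely explanation.

3. If you need more colonies, try plasmid purified from your own transformants. Should that disappoint, methylome sequencing of both strains would guide the next step.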